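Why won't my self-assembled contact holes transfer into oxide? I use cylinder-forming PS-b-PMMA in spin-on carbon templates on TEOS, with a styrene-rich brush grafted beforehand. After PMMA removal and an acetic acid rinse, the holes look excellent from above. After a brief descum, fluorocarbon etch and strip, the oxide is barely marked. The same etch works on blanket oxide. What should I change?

Most people would lengthen the acid soak, but the likely obstacle is polystyrene, which acetic acid cannot remove.

Your brush can give you PS-wetting carbon walls and a PMMA-wetting oxide floor at once. Although that sounds ideal for anchoring the cylinder, such a floor gathers a separate coating of PMMA blocks. Their attached PS accumulates overhead, so the cylinder ends tens of nanometers short.

To check, brush blanket pieces of each material, coat them with lamellar PS-b-PMMA at 1.25 times its period, anneal, and inspect optically. With PS at the free surface, islands mean a PS-wetting substrate and holes mean a PMMA-wetting one. Include unbrushed pieces, since hot anneals make the free surface nearly neutral and bare oxide provides a known PMMA-wetting reference.

Next, measure the residue in a developed template by cross-sectional TEM. Divide that thickness by your in-hole oxygen etch rate and add overetch. Run this directional oxygen step before the fluorocarbon, provided enough mask will remain. Finally, strip and inspect the oxide openings. Even thickly plugged holes can transfer with their diameter preserved.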